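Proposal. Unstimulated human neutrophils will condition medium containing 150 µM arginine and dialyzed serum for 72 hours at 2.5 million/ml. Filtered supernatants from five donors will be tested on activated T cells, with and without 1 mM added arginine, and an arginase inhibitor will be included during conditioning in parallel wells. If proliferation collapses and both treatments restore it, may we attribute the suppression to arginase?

Review. This reads a net effect at a single time, which can mislead when a mixture contains a quick activity and a slow opposing one. The trouble requires sampling before the slow one has caught up. With neutrophils, a stimulant released within minutes makes supernatants from the first 24 hours boost T cells despite high arginase, whose depletion of arginine needs about 48 to 72 hours to dominate.

Your harvest is at 72 hours, and your density is twice the 1.25 million/ml that suffices by then to abolish division. You are therefore sampling where suppression is expected. Rescue by both substrate and inhibitor would support your attribution for these supernatants. Run the experiment as written, with the single 72-hour collection.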